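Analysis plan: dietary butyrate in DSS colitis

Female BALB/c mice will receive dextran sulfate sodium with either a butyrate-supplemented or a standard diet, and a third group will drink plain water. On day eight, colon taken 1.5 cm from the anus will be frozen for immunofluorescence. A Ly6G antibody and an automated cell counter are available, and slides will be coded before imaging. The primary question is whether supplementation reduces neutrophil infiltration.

A simple Ly6G count could make a protective diet appear harmful. Distal colonocytes, unlike proximal ones, are strongly Ly6G-positive even without colitis, so preserving them preserves signal that ulceration would remove.

We will therefore classify EpCAM-positive epithelium first and define neutrophils as EpCAM-negative cells containing neutrophil elastase. Intraepithelial cells and crypt abscesses will be scored manually. Each mouse's endpoint will be total neutrophils per millimetre of muscularis mucosae, without baseline subtraction. Because this procedure has not been benchmarked, we will inspect nuclear shape and confirm that water controls score near zero.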